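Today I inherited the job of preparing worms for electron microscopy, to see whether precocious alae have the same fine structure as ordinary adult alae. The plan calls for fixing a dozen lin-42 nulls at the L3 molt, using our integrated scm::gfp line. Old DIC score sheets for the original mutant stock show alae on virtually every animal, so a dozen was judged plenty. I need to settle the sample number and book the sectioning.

Switch to the unmarked null before fixing anything. Those score sheets describe that stock, and scm::gfp can nearly wipe out its precocious alae, so a dozen green worms might leave me with no ridges to section. I can confirm alae by DIC without any fluorescence. If we really need a label, I will try elt-5::his-24::mCherry and first score about 20 marked and 20 unmarked mutants together, noting partial and complete alae. I will set the sample number from the frequency in the exact strain we fix.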